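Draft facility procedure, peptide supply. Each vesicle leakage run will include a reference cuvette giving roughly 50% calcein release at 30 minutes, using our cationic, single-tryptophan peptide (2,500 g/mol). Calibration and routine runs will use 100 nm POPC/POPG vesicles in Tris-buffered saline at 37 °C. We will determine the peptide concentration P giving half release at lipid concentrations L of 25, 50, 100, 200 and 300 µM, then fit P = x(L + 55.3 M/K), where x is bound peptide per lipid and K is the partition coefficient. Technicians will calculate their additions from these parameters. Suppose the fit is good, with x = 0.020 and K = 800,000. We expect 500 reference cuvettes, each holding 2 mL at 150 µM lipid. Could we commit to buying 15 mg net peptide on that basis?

I first need the amount that the fit implies. The partition term is 55.3 M divided by 800,000, or about 69 µM. At 150 µM lipid, P is therefore 0.020 times 219 µM, or 4.4 µM, of which 3.0 µM is bound and 1.4 µM is free. A 2 mL cuvette needs about 8.8 nmol, which is 22 µg, so 500 cuvettes need 11 mg.

Could the model mislead me? A cationic peptide binding to anionic vesicles need not have a constant partition coefficient, because binding reduces the surface charge. But every calibration point is at the same release endpoint, and so should have about the same surface loading. More importantly, 150 µM lies between measured concentrations of 100 and 200 µM. Even if x and K are only apparent parameters with correlated errors, a good fit should predict total peptide well there.

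Would the calibration transfer to routine runs? Vesicle size, lipids, buffer and temperature are the same, and the target is the same half release, so I see no change of conditions that would raise demand. Counterions and water can make a powder substantially less than pure peptide, but the order is specified as net peptide, which already accounts for them.

That leaves handling losses and variation between vesicle batches. Adsorption to cuvettes is largely built into a calibration based on added peptide. Batch variation could move the midpoint somewhat, but 15 mg leaves about 4 mg spare, or 37% above the calculated need. Even an assumed 10% handling loss and 50 extra recalibration cuvettes at a similar dose would use only about 2.2 mg of that.

Given the stated fit, I am confident that the quantity is sufficient, and I would commit to buying 15 mg net peptide.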